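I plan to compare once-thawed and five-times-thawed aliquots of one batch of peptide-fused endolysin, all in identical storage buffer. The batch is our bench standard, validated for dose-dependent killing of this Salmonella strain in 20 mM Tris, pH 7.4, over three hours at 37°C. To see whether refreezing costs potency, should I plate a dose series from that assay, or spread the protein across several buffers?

Carried-over salt is the usual worry, but equal volumes of identical storage buffer will match it between samples.

Your first option does judge everything under one condition. That misleads when candidates have different working ranges and the condition falls outside one of them. An unfamiliar endolysin fusion, for instance, can leave counts unchanged in salt-free Tris at pH 7.4 yet kill in HEPES or slightly more alkaline Tris, so calling it inactive requires crossing buffer, pH and time.

You, however, are comparing one protein with itself, where it is known to work. Any loss reflects its handling. Run the dose series in Tris with a storage-buffer control, plate at three hours, and compare doses that leave countable survivors.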